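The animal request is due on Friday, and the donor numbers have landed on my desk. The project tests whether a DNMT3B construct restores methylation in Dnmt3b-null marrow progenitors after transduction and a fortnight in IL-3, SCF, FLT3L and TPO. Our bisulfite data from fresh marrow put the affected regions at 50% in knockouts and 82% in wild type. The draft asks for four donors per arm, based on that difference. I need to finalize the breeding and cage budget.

My budget depends on the gap that will exist at harvest, and the draft uses the gap at dissection. Dnmt3b-null cells still make DNMT3A. They should regain some methylation with empty vector alone, probably because the enzyme stays abundant in culture. Assuming a stationary control would suit a Dnmt3a knockout, but here it would leave us short of mice.

I'll write the expected control as C = 50 + f × 32, with f the fraction recovered through culture. We have no pilot, so I'll take 0.25 to 0.5 as a working guess and budget for 0.5. That puts C at 66% and leaves at most about 16 points for the construct.

With the same variance and a wild-type endpoint, sample size scales by roughly 1/(1 − f)². Four donors per arm becomes about sixteen, and detecting partial rescue would take more. I'll rerun the power calculation properly before costing cages. Since the size of the rise is poorly established, I'll also request a full-length empty-vector pilot and revise the breeding once we have it.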